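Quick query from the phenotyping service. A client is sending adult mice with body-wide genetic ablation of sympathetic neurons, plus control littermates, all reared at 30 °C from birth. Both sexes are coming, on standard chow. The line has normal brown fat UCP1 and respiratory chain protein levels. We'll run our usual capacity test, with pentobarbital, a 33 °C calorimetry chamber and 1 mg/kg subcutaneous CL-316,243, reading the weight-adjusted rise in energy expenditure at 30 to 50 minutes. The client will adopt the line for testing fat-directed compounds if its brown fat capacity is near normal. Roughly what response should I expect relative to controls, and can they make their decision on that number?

What we record is the whole-animal rise in energy expenditure after a beta-3 agonist, and what the client wants is the capacity of the brown fat. CL-316,243 acts directly on adipocytes, so we don't need nerves to deliver the signal. Rearing at 30 °C also leaves controls with little sympathetic recruitment, which fits the matching UCP1 and respiratory chain levels. We should expect a modest response even in controls.

But protein abundance only tells us the machinery is there. The drug has to be absorbed, receptors have to drive lipolysis, and blood has to bring oxygen. Denervation doesn't give us much reason to expect failed receptor signalling, and could sensitize it. The warm chamber limits cooling, and littermates of both sexes let us handle sex and size.

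The circulation is harder to dismiss, because this ablation is body-wide. Active brown fat needs a large increase in blood flow, supported by cardiac output and maintained arterial pressure. We would be giving pentobarbital, which depresses the circulation, in a warm chamber, then opening up the fat's vascular bed in animals without sympathetic reflexes to compensate. A selective beta-3 agonist provides little direct cardiac support. Oxygen delivery could therefore cap the response even with entirely competent adipocytes, and our calorimeter couldn't distinguish that from defective fat.

That makes the two outcomes unequal. A normal rise would show that both tissue and supply work, whereas a low one could make the client reject a line whose fat is fine. Measuring respiration outside the animal removes the supply problem.

We should expect a response below controls, possibly half or less, though the size is a guess and circulatory limitation is a risk we haven't demonstrated. The client shouldn't decide on that number alone. Let's reserve undosed mice of both genotypes and base the capacity verdict on CL-stimulated respiration in their isolated brown adipocytes.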